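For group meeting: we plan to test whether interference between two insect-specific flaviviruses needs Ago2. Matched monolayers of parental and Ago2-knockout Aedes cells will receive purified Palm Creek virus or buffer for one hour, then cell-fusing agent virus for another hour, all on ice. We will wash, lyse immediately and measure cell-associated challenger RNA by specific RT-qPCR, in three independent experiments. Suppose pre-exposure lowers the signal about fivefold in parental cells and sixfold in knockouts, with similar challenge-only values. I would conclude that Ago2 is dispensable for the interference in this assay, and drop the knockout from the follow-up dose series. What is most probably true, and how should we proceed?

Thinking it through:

Two hours on ice followed by immediate lysis allows attachment but essentially no endocytosis, translation or replication. The challenger RNA therefore represents input particles that stayed bound through the wash, and a fivefold reduction most naturally means that less virus attached.

Could the cells be responding to the first virus in a way that involves Ago2? In a warm infection they could generate small RNAs, secrete signals or internalise receptors, but chilling largely suppresses those processes. The challenger genome also remains inside its particle, beyond the reach of cytoplasmic Ago2. Palm Creek virus can still occupy or obstruct attachment sites in the cold, which would explain the result without any cellular response.

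The knockout might have acquired a different surface during earlier growth, and some Aedes lines carry persistent cell-fusing agent virus that could contribute background RNA. However, similar challenge-only values and similar strong reductions argue against either seriously distorting this comparison. A constant background would tend to shrink the apparent interference. Detection of Palm Creek RNA is unlikely with a specific assay and would also raise the signal. Finally, fivefold and sixfold reductions leave 20% and about 17% of control. Three experiments cannot establish that these are identical, but dispensability requires only that substantial interference persists without Ago2, as it does here.

Most probably, then, this is interference at attachment that does not need Ago2. The proposed conclusion is sound because it is restricted to this assay, and it leaves open whether Ago2 contributes during a replicating infection. Proceed with the dose series in parental cells under the same cold conditions, and drop the knockout.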